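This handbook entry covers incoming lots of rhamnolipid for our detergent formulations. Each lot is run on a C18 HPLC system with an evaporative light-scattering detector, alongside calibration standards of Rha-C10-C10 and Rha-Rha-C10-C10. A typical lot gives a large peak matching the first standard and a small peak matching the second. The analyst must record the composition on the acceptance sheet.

Electrospray can apparently add rhamnose to mono-rhamnolipids, so in LC-MS a weak, exactly coeluting di-rhamnolipid ion is suspect and cannot be presumed the parent. Our detector measures scattered light and has no ion source, so the ordinary reading applies.

1. Match both peaks to the standards by retention time, because each represents material separated on the column.
2. Quantify each against its own calibration curve, because detector response is nonlinear.
3. Record both compounds, including the minor di-rhamnolipid. No source check is needed, because this detector cannot create that second peak by transferring sugar.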